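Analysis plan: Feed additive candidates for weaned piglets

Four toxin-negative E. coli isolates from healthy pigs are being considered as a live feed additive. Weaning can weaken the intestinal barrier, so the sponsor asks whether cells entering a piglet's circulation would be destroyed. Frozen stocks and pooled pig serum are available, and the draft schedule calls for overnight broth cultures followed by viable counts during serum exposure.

Growth medium will be a planned factor, since an isolate killed after rich broth may multiply in serum after minimal medium. Each isolate and the sensitive and resistant controls will be grown to matched phase in LB and in M9 with 0.4% glucose, from washed starters and with only essential supplements.

Washed cells at about 10⁶ CFU/mL will be mixed 1:9 with normal or heat-inactivated serum and counted at zero, one and three hours on separate days. The endpoint will be uncapped F = CFU(t)/CFU(0), with complement's effect estimated as log₁₀(F inactivated/F normal).

Media will be reported separately. Each isolate will be classified by its highest F in normal serum, and replication after either medium will be flagged as a hazard. No shared adjustment will be applied, because the effect depends on the strain.

Minimal-medium cells appear to resemble gut cells, but that evidence is limited and comes from mice. Discordant isolates will therefore be retested, where feasible, as washed, uncultured cells from fresh feces of animals carrying only that isolate.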